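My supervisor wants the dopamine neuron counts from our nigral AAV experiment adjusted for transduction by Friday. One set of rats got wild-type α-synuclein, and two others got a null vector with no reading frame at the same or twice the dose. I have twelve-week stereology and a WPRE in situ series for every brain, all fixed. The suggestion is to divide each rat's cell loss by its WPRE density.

That division assumes a given amount of vector produces the same staining from either construct, and I shouldn't expect it to. Synuclein RNA should fill surviving cells, whereas null RNA tends to form sparse puncta, probably through nuclear retention or quicker turnover. Even the double-dose null could stain less than a badly depleted synuclein nigra. Dividing by that small number would inflate the apparent damage per unit of control vector.

So I'll leave the counts unadjusted and report delivery alongside them. I'll pick a threshold that catches individual puncta above uninjected background, outline the field of labeled cells at every level, and calculate the fraction of total nigral area lying inside those outlines. The higher null dose should spread farther. Only missing or misplaced label will make me question a control injection.

Since this expectation has little evidence behind it, I'll photograph both patterns with a nuclear counterstain to see whether it holds here. Coverage can't establish equal vector numbers, so I'll also request a few rats for tissue vector DNA, collected before degeneration.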